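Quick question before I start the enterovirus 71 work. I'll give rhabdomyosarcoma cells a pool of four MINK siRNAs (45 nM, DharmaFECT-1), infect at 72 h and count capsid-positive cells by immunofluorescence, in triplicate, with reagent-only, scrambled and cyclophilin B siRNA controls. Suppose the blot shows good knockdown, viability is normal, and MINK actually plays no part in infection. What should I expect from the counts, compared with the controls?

Let's follow the virus to the final count. It has to bind, enter, translate and replicate until a cell holds enough capsid to stain, and that cell has to stay attached through fixation. If MINK plays no part, removing it changes none of those steps, so any difference must come from something else the treatment does.

The main candidate is the siRNA sequences. Each guide can partly repress other transcripts through its seed, and one of those might encode something the virus needs. Scrambled and cyclophilin B siRNAs have different seeds, so they wouldn't reveal this, and neither would the MINK blot or normal viability. How much should we expect? Each duplex is at about 11 nM, enough for seed effects, although pooling dilutes each one's contribution. Most affected transcripts fall by less than twofold, and to cut infection substantially we would need to hit a limiting factor or several in the same pathway. That happens with some pools, so it matters when interpreting a hit, but nothing here makes it the expected outcome for this one. General effects of the lipid or of loading the silencing machinery should be shared with the controls.

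At the last step, we could lose positives because infected cells round up and wash off, or count fewer because there were fewer cells to start with. With normal viability and identical handling, neither should single out the MINK wells. Fixing before much detachment and dividing by total nuclei covers both.

So we should expect about the same capsid-positive fraction as in the scrambled and cyclophilin B wells, with perhaps a modest shift either way. Reagent-only wells should be similar, although scrambled is our best comparator. If we did see a clear, reproducible drop, we would test the four siRNAs separately and try rescue with siRNA-resistant MINK before attributing it to the kinase.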